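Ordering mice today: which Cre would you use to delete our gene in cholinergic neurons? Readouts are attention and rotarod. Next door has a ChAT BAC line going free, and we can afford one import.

Import the ChAT-IRES-Cre knock-in, preferably the neo-deleted version (JAX 031661, derived from 006410), and confirm the details when ordering.

I'd pass on the free line. The vesicular acetylcholine transporter gene sits inside the Chat locus, so ChAT BACs can carry extra copies. ChAT-ChR2 BAC mice overexpress it and have impaired attention and altered motor endurance, and BAC Cre lines have behavioural differences too. It is only worth considering if that gene was disabled in the construct and expression is normal.

1. Keep Cre heterozygous, since the knock-in can reduce ChAT expression.
2. Cross Cre/+;flox/flox to flox/flox for littermate controls, and test a Cre-only group on the same background. About 12 to 15 per group is a reasonable start.
3. Confirm loss of your gene in basal forebrain and striatum, and genotype for the deleted allele to catch germline recombination.
4. Measure grip strength and weight, because any ChAT Cre also deletes in motor and autonomic neurons. Check reward collection latency in the attention task so that slowness isn't mistaken for inattention.

If the mice prove weak, injecting AAV-Cre into the basal forebrain of adult floxed animals spares motor neurons, though you lose cholinergic specificity.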